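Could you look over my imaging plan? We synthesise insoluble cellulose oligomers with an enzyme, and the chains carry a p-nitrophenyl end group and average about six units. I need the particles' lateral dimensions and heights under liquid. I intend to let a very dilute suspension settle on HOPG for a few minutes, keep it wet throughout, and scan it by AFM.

Pairing these labelled oligomers with HOPG is what concerns me. You can expect believable heights from squashy, circular objects that scan too badly for lateral measurements. Switch to bare, newly cleaved mica, where the material presents firm sheets. Use the established deposition too: dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² for 16 hours, rinse with water, then rehydrate in 50 mM sodium acetate, pH 5.0. Your dilute, always-wet route has not been tested. Evidence is sparse and drying may matter, so quote the preparation alongside your dimensions.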